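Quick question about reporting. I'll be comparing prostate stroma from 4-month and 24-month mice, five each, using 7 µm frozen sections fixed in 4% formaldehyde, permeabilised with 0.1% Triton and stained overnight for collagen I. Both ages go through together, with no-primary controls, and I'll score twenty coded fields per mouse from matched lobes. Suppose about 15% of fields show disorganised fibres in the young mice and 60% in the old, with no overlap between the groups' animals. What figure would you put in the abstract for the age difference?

My first thought is whether the knife could create some of this disorder. Frozen sectioning can tear or displace fibres, and no-primary controls would not reveal it. Processing both ages together equalises handling, although old tissue could respond differently to the same cut.

For that to explain the result, cutting would have to disrupt over half of the otherwise orderly old fields while affecting no more than 15% of young ones, consistently across animals. That seems unlikely. Tears, folds and chatter usually have recognisable edges or follow the cutting direction, unlike diffuse fibre disorder. I would check some affected fields for those signs, and the interior of a thicker section would settle any remaining doubt.

I also wonder whether a shared background of damage cancels. It does not cancel in a ratio. If cutting spoiled 10% of otherwise orderly fields at both ages, the underlying frequencies would be about 6% and 56%. The fourfold ratio would become tenfold, while the absolute gap would move only from 45 to 50 percentage points. The age difference is therefore robust, but the fold change depends heavily on the young baseline and the scoring threshold.

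I would report the observed percentages: “Disorganised collagen I fibres were seen in about 60% of stromal fields in 24-month mice versus 15% in 4-month mice (five mice per group, with no overlap between groups).” If you want a single figure, I would use 45 percentage points, with a confidence interval calculated across mice.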